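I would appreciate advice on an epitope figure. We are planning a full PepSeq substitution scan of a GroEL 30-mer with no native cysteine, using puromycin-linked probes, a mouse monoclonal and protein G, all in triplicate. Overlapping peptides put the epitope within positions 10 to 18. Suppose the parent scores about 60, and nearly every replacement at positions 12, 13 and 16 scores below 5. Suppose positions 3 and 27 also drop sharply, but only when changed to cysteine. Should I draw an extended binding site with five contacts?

Those results would support three critical positions. With these probes, introducing a single cysteine can lower enrichment wherever you put it, so the drops at 3 and 27 do not show that the antibody touches those residues. Disulfide formation might explain the loss, but that has not been established.

Your scan already contains the controls you need. Choose about five positions well outside 10 to 18, without selecting them by score, and plot the triplicates for cysteine, serine and alanine beside wild type. Expect scatter, since flanking replacements can move scores considerably in either direction. If cysteine runs consistently below or above the others, show it separately and leave it out of contact calls. If it does not, analyse it normally, though one substitution still cannot establish a contact.

Then count the replacements averaging below a Z of 5 at each position, and require at least 12 of the 19. Positions 12, 13 and 16 would pass comfortably, with varied chemistry behind each call.

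Draw those three, and leave 3 and 27 unmarked.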